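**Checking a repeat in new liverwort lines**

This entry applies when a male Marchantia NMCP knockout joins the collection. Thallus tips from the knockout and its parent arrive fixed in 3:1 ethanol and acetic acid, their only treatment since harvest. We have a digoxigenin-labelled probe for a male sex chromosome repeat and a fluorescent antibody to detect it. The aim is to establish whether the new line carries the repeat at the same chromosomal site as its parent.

The usual approach is to apply the parent's FISH protocol to both lines. That can fail with formaldehyde-fixed nuclei, where fixation suitable for wild type may suppress the mutant's signal. These tips have received only ethanol and acetic acid, which do not form those crosslinks. Use the standard spread protocol, with no formaldehyde series.

1. Rinse the tips in water and then citrate buffer, because residual fixative interferes with wall digestion.
2. Soften them with cellulase and pectinase. Removing the walls lets chromosomes separate and reduces the material covering them.
3. Spread the cells in acetic acid, rinse with fresh 3:1 fixative and air-dry. Check the slides by phase contrast so that probe is spent only on those with well-separated metaphases.
4. Treat with RNase, wash and dehydrate through ethanol. This reduces background from RNA and prepares the slide to take up the probe mixture.
5. Denature the probe and chromosomal DNA, then hybridize overnight at 37 °C in a humid chamber. Use one probe mixture for both lines so that the parent serves as a positive control.
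6. Perform the routine stringency washes, block, apply the antibody and counterstain with DAPI. Include a slide without probe to reveal nonspecific antibody binding.
7. Select complete metaphases by DAPI before viewing the probe channel. A broken spread may have lost the chromosome of interest, while selection by signal would hide true negatives.
8. Record the fraction labelled, the chromosome carrying the signal and the position along it. Examine several tips per line so that one poor preparation cannot decide the outcome.

Matching signals support retention of the repeat at its usual site, within the resolution of the spreads. Limit the conclusion to chromosomal location, because spreading does not preserve three-dimensional nuclear organization.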